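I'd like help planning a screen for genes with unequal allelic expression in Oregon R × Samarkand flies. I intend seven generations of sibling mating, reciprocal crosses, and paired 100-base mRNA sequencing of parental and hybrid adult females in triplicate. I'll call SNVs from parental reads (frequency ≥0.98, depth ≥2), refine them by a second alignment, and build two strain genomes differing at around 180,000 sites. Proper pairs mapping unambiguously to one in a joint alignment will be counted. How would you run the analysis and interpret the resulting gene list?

Your readout is the number of fragments matching one strain's sequence better than the other's, so consider what a gene with equal allelic expression would show. It should sit near 50:50 unless one allele maps more easily. Aligning jointly to both strain genomes removes the main cause, which is favouring a single reference. Sequencing errors are far too rare to turn 50:50 into 60:40. Unrepresented indels and paralogues could do that locally, but should affect a minority of genes.

Seven generations of sibling mating can also leave segregating sites, and two reads cannot establish that a difference is fixed. A false call could send both alleles' reads to one parent. However, genes expressed well enough to test will usually have deep parental coverage, where your 0.98 threshold rejects most such sites. You can check both problems by running the parental libraries through the same pipeline and flagging genes with more than a few percent of fragments assigned to the wrong strain.

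The design is sound, and I would go ahead. Count each pair once per gene, require roughly 20 or more informative fragments per hybrid library, and fit a beta-binomial model with terms for overall allelic bias and cross direction, controlling the false discovery rate at 5%. Check that ratios centre near 0.5. Keep X-linked genes, since females carry both alleles, but exclude mitochondrial genes. Confirm extreme hits supported by a single SNV against hybrid genomic DNA.

Expect most hits to favour the same strain in both crosses, indicating cis-regulatory differences, because both alleles share the same trans environment. A parental expression difference exceeding or opposing the hybrid allelic ratio suggests an additional trans contribution. Bias that reverses with cross direction should be rare and needs validation before being called imprinting. Genes lacking informative SNVs or coverage are untested, rather than balanced.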